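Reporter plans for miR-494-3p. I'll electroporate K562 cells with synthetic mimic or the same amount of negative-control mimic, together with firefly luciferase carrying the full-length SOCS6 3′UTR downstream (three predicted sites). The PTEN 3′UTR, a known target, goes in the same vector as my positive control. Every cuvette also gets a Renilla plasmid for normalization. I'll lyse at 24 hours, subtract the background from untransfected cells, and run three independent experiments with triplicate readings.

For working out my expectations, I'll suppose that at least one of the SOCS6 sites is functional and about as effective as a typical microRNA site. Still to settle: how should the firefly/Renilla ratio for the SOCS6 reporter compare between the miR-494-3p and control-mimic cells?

The SOCS6 firefly/Renilla ratio should be lower with miR-494-3p than with the control mimic. My rough expectation is 0.6 to 0.8 of the control value for one typical site, and perhaps 0.5 or below if two or three sites work.

The mimic will load into Argonaute, pair with the functional site, and promote deadenylation, decay and translational repression of the firefly transcript. Renilla lacks the SOCS6 UTR and should be largely unaffected. Since mimic and reporter enter together, 24 hours is long enough for repression to show.

Could the mimic lower the readout without using the SOCS6 UTR? The load of small RNA is matched by the control mimic, and changes in electroporation efficiency, viability or general expression affect both luciferases and mostly cancel in the ratio. A firefly-specific effect would need something like a chance seed match in the shared vector transcript, which I have no reason to expect, and which would deepen the drop anyway. Reversing my prediction would require Renilla to be selectively repressed at least as strongly as the SOCS6 reporter, which is unlikely.

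I'll set the control-mimic ratio to 1 within each experiment, average the triplicate readings, and treat the three experiments as my replicates. The PTEN ratio should also fall, confirming that the mimic is active, and SOCS6 should show a reproducible reduction of roughly 20 to 40%.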